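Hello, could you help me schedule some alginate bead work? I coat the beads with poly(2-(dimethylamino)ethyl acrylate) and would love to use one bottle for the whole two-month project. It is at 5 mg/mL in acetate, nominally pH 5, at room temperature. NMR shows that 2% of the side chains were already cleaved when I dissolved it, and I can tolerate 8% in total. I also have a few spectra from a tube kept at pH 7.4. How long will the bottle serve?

Plan on about four days until you have measurements at your storage pH. Mild acid protects this polymer far less than hydroxide concentration suggests. Moving from pH 7.4 to 5 would slow a simple base-catalysed reaction 250-fold, but you should expect only around sixfold at first and twentyfold later. Scaling your neutral spectra that way could understate the early rate about fortyfold.

Start with your budget. A permitted loss L corresponds to B = −ln(1 − L), so 8% gives 0.083. Your existing 2% uses 0.020, leaving B = 0.063. Divide this by the initial rate constant k1, roughly 0.016 per day at pH 5 and 22 °C, and you have those four days. That rate applies to dilute, free polymer in deuterated phosphate saline, so it is only a first estimate for your bottle.

Next, check the real pH. The polymer is itself a buffer and can overpower weak acetate. I would change to phosphate or citrate–phosphate and keep checking throughout.

To earn a later date, run proton NMR on the formulation you will actually store. Record the fraction x released as dimethylaminoethanol straight away, several more times on day one, and then every day for a week or more. Plot −ln(1 − x) against time. You should see a steep stretch followed by a shallower one, probably because newly formed carboxylates repel hydroxide. Fit them separately as k1 and k2, and read the changeover time t1 from the plot. It usually falls around one day.

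Now take the upper confidence bound of each rate. If B is no greater than k1·t1, your limit is B/k1. If it is greater, your limit is t1 + (B − k1·t1)/k2. Confirm it by keeping a second batch to that age.

Measure again if you refrigerate the bottle, and do not use these rates for polymer already bound to alginate.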